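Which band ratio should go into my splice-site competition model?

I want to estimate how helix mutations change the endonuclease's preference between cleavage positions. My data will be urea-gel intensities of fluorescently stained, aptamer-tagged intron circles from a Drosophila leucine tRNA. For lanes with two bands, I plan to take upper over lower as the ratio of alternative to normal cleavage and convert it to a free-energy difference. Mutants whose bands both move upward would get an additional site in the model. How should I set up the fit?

Your ratio treats two bands as two splice sites, and the whole fit depends on that assignment. The Broccoli-tagged fly leucine reporter gives a doublet even as wild type, with no alternative junction detected. A helix extension also slows its circle while leaving the junction the same. You could get precise energies for a competition that isn't taking place.

Establish which products exist before fitting anything.

1. Predict the sequence and length of each construct's circle using the normal cuts. An insertion in the intron makes a longer circle without requiring a new site.

2. Make cDNA from wild type and each shifted mutant, and run PCR across the junction with divergent primers. Products recurring at intervals of the circle's length support a circular template.

3. Sequence the junctions and align each against the precursor it came from. Exon bases included in the circle, or intron bases left out, identify a different boundary. Some mutations may truly move a cut, so check every shifted construct.

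4. Examine each member of a doublet. One bulk sequence doesn't justify merging the bands either, since it may come from only one of them. Linear intron, for example, would go unseen. The first thing to try is cutting out the bands and sequencing them separately. Identical reads still don't prove two intact circles, as a nicked circle or contamination from the neighbouring slice would read the same.

Don't simply relabel the ratio as a folding equilibrium. Different folds or modifications might account for the doublet, but neither is established, and the shift is unexplained too.

Give the model an additional site only where sequence demonstrates one, and use a band ratio only when the bands have been assigned different junctions. If you find just one junction, report that no alternative site was detected and drop the competition fit.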